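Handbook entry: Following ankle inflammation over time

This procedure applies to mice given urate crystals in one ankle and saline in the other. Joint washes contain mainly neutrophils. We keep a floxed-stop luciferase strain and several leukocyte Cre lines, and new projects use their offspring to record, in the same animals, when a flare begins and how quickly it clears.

1. Pilot each driver in living mice before breeding a cohort. Specificity does not guarantee visibility: S100A8-Cre skin glows and may conceal abundant neutrophils.
2. Include LysM-Cre. Limited evidence favors it in eyes, although joints may differ.
3. Calculate (crystal ankle flux − saline ankle flux) / fur flux at every session, because background drifts.
4. Keep the line whose score clearly exceeds baseline and sham values and follows flow cytometry. A bright dissected joint is insufficient, since your experiment must see through the surrounding tissue.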